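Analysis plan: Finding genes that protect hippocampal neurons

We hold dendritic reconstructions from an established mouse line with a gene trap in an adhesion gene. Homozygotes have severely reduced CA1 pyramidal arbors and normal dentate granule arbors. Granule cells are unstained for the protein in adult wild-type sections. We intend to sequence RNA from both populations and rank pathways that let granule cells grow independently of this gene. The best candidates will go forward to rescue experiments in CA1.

The ranking assumes that granule cells tolerate complete loss, so we will establish that first. If splicing around the trap leaves enough protein for them, we would be searching for an independence that does not exist.

We will recombine a floxed early coding exon in the germline, breed out Cre while matching backgrounds, and intercross carriers. A western blot with a validated antibody must confirm protein loss. Both arbor types will then be measured in age-matched deletion homozygotes, trap homozygotes and wild types, with heterozygotes analyzed separately.

Because morphology cannot demonstrate leakage directly, we will assay trap tissue for correctly spliced transcript and full-length protein. We will also reassess granule cell expression with developmental single-cell data, since adult staining may miss it.

If the deletion damages granule arbors, we will drop the independence screen and study a shared requirement. If it spares them, sequencing will proceed, using the trap only where it matches the deletion. No candidates will be chosen for rescue before this decision.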